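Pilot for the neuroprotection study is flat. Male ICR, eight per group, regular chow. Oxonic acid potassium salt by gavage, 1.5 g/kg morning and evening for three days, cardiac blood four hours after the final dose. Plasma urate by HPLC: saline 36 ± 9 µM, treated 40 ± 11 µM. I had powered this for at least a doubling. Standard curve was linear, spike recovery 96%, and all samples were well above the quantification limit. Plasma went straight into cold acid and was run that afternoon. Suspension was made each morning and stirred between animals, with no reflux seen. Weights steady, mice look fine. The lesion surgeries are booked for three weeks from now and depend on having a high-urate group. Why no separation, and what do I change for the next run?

The likeliest cause is the regimen itself. In ICR mice on regular chow, one to three days of oral oxonate alone can leave urate near saline levels at four hours, even at your dose, probably because uricase inhibition is incomplete. Your assay and dosing checks are convincing, and the data exclude a doubling at that time, so I wouldn't add mice or raise the dose. Responses vary between labs, so pilot any change.

1. Add the urate precursor inosine at 1.5 g/kg to each dose. Expect roughly 120 µM, only the bottom of the normal human range. Inosine has neural effects of its own, so the lesion study needs an inosine-only group, with oxonate alone as the background control.

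2. Test for a missed peak by sampling before dosing and at one, two, four and twelve hours, splitting times between mice to respect blood limits. An early rise that disappears means twice-daily gavage leaves most of the day uncovered, and dietary delivery should suit you better.

3. To avoid inosine, try 2% oxonate plus 1% uric acid in the diet, increasing uric acid toward 3% only if needed, since kidney injury becomes more likely. Oral oxonate alone at 250 mg/kg daily for seven days can also raise urate in Kunming mice, but with kidney injury, and it may not transfer to ICR.

4. Collection may be inflating both groups. Terminal hypoxia and standing whole blood both generate urate before the acid goes in, and spike recovery won't reveal that. Compare a conscious saphenous sample, chilled and spun immediately, with your usual cardiac sample from the same mouse. If the cardiac value is much higher, change your collection method.

This week, run saline, oxonate, inosine and both together for three days with six mice each. If you add a diet group, mix powdered chow in-house to avoid the wait for pellets, and sample at lights-on and late in the light phase on days three and seven. Track intake and weight, then check creatinine, kidney histology and urate in perfused brain, because a plasma rise doesn't guarantee a brain rise.

Keep the surgery date if urate stays up with healthy kidneys. Otherwise, use week two to try intraperitoneal oxonate at 250 mg/kg plus uric acid at 200 mg/kg, timed to cover the lesion. Put these options in any protocol amendment now.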